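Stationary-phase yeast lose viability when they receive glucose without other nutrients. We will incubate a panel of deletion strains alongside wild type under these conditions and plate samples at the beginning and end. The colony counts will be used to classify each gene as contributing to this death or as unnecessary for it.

No gene will be classified as unnecessary from 2% glucose (110 mM) alone, since equally lethal doses can differ about a thousandfold in the rescue they allow. We will titrate wild type and screen at the lowest dose giving maximal killing with countable survivors, running 110 mM alongside. About 10 mM is expected, although that figure is not established across strains. At each dose, protection will be log10(mutant surviving fraction / wild-type surviving fraction). We will estimate the difference between doses with a confidence interval and label rescue restricted to low glucose as dose-dependent.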